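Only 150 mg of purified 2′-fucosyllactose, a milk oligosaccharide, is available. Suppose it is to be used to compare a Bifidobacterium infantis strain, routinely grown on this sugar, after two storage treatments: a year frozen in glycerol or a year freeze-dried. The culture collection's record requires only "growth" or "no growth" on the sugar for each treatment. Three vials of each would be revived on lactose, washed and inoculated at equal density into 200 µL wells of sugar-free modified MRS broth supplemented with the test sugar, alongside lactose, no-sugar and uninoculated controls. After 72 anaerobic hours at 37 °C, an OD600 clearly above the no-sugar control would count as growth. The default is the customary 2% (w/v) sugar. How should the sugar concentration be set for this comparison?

The concentration must support unmistakable growth, fit within the 150 mg supply and avoid a misleading positive.

Supply can be calculated directly. A 2% solution contains 20 mg/mL, so each 200 µL well takes 4 mg. Six vials require 24 mg in single wells or 72 mg in triplicate. Three uninoculated wells bring the larger figure to 84 mg, and the lactose and no-sugar controls use none. Preparing 5 mL takes 100 mg, covering pipetting losses and leaving 50 mg. Scarcity therefore does not force a reduction.

The next question is whether the customary concentration suits this sugar. At about 490 g/mol, 2% is roughly 40 mM, a modest osmotic addition. Fermentation may eventually acidify the broth enough to stop growth, but only after substantial turbidity has developed. That plateau could hide differences in rate or yield, neither of which the record requires.

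A false positive could come from lactose carried over from revival or from nutrients in the broth. Washing and the no-sugar control address both. Trace sugars in the test material would escape that control, but the material is purified and the strain is already known to use 2′-fucosyllactose. For impurities to change the verdict, essentially the whole revived population would have to lose that ability while still growing on lactose. Storage is expected to kill or temporarily injure cells, rather than remove one pathway from all survivors. Such injury could suggest a false negative instead, but revival, equal inocula and 72 hours allow for recovery, and the lactose wells would expose a general failure to grow.

A lower concentration would thus save material that the comparison does not need, without making the call more reliable. The sugar should be used at the customary 2% (w/v).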